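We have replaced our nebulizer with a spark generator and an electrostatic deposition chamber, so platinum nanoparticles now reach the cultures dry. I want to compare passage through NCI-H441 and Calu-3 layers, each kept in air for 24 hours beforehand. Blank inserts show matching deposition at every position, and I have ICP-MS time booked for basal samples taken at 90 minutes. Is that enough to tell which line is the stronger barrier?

Your particles arrive dry, but they land in fluid the cells have produced. With no droplets added, that fluid alone sets their dilution and distance from the epithelium, and its thickness may differ severalfold between lines.

Grow about ten spares of each, keeping them out of barrier assays that wet the surface. At dosing time, aspirate and measure their fluid. Thickness in µm equals 10 × µL collected / cm² of membrane, and initial concentration in µg/mL equals 10 × deposited ng/cm² / thickness. Pipetting fails under about 10 µm. Use confocal imaging there, or report a maximum thickness and hence a minimum concentration.

Pilot several doses and stay where the fraction crossing is constant in both lines, since crowding in a thin film might encourage agglomeration.

Add a 24-hour harvest. At each harvest, rinse the top twice and measure platinum in rinses, cells and basal medium individually. A thickly covered line that retains platinum apically and catches up overnight may only look like the stronger barrier. This mechanism is not established, so check it by matching thicknesses and retesting integrity.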